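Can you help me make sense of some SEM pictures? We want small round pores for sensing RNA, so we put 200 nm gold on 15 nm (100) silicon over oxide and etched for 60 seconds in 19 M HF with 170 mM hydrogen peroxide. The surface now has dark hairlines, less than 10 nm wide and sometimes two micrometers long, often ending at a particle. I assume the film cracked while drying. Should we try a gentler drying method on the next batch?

Lines like these arise when gold particles stay on the silicon and etch their way across it. The buried oxide probably halts downward progress, while a generous supply of peroxide keeps the reaction going laterally. The width stays small, but the length grows as the particle moves. Gold sitting at the ends of your lines fits this explanation, so gentler drying is unlikely to help.

Your bath would look fine by bulk standards, where a molar HF fraction, [HF]/([HF] + [H2O2]), over 0.7 predicts straight pores. At 15 nm, you also need nearly ten times less peroxide.

1. Change the bath before anything else. Blend water, 49% HF and 30% peroxide in volume proportions of 160:320:1 and use it fresh. This retains 19 M HF with about 20 mM peroxide. Merely halving your present level is unlikely to be enough.
2. Stay with 200 nm gold, and count it under dark-field illumination. Particles larger than 1.1 times the silicon thickness release in this bath, leaving pores of around 4–5 nm. Those close to the film thickness may lodge, and those under 0.8 times it sink through.
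3. Shield exposed backside oxide, then etch one chip for about a minute with a 10–20 µL droplet. Follow all HF precautions, because minor skin contact at this strength can be fatal.
4. Examine SEM areas several micrometers across, then look closer. If slits persist, go to 10 mM peroxide without altering the HF.
5. Check the oxide by differential interference contrast. A circular undercut, usually 200–300 nm wide, marks a round through-pore even when an occasional surface track is present. Tally the undercuts for pore number and use TEM for diameter.

The peroxide target rests on limited, qualitative evidence, so let that first chip confirm it for your wafers. Check again whenever you change the doping, metal or HF strength.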